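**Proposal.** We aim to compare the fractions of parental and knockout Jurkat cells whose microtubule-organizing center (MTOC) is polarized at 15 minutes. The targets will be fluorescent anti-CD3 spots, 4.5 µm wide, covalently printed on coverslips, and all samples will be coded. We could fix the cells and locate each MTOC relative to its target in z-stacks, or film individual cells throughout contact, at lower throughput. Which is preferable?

**Review.** Observer bias is the familiar objection to such scoring, and coding answers it. An endpoint does, however, record proximity without showing how it arose, which matters whenever the cell can move its target. Jurkat cells can efficiently swallow anti-CD3 beads of just this width, leaving a bead near the MTOC without a surface synapse.

For that to happen, the target must be something a cell can wrap and lift. Yours is bonded to flat glass, the very geometry that suits Jurkat cells, so an MTOC beside it really is at the stimulatory surface. Filming would cost you cell numbers and resolve no ambiguity. Take the fixed stacks at about 0.2 µm steps, score at least 70 cells per line, and count MTOCs that are centered over the spot and at the surface.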